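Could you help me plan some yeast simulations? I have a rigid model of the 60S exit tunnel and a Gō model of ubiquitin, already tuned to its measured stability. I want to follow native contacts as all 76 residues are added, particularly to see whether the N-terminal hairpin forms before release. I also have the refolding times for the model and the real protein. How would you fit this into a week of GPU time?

Most people would first try very rapid addition, trusting that any hairpin formed in a rush would also form at leisure. That is unsafe in a tunnel. Residues delivered before earlier ones have diffused away seem to crowd together, which can create extra native contacts.

Begin with the yeast time per residue multiplied by the ratio of simulated to experimental refolding time. That accounts for folding alone, so also release some chains and time their exit. Be wary if your interval is far below the exit time.

Spend most of the week on two sets of 30 to 50 independent runs, one at your interval and one ten times slower. Compare overall and hairpin contact fractions at each length, with error bars. Keep the faster setting only if they match. Otherwise, lengthen it and repeat.

Support for this effect is slim, and its size in a yeast tunnel needs checking. If fast runs show surplus contacts, count the residues inside the tunnel at equal length. A higher count in those runs would support crowding.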